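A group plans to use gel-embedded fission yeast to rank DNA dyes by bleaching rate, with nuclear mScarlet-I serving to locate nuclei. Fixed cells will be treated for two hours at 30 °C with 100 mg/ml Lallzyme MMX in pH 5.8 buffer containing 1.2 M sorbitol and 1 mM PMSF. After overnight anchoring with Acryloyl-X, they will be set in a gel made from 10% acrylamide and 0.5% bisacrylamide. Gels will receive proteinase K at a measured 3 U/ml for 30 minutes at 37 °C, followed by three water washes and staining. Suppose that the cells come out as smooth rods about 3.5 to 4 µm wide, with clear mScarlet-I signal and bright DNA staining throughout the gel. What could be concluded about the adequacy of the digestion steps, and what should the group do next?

Fission yeast are normally about 3.5 to 4 µm wide, so your cells would be essentially unexpanded. In expansion microscopy, that would suggest a surviving wall or too little proteolysis, but this diagnosis requires a gel that pulls the cells outward.

Expansion gels swell severalfold in water because they contain a charged monomer, usually sodium acrylate. Yours is neutral and well crosslinked, at 10% acrylamide and 0.5% bisacrylamide, so it should swell only slightly. Fully digested and barely digested cells could both keep their original width.

Could the rod shape still indicate an intact wall? Living cells round up when they lose their walls, but yours are fixed first and then held in a gel. Could the surviving mScarlet-I mean that PMSF had blocked the proteinase K? PMSF hydrolyses in water, so little should survive overnight anchoring and embedding, and folded fluorescent proteins commonly withstand brief proteolysis anyway. Conversely, bright DNA staining does not prove that digestion worked, because small dyes can enter fixed cells with their walls intact.

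Staining throughout the gel would be troubling if it meant a uniform glow between cells, which could be unbound dye. I take it to mean stained nuclei at all depths, which shows that dye access is good.

What remains is whether incomplete digestion would matter. Ranking bleaching rates requires immobilised, identifiable, well-stained nuclei, and you would have those. Residual protein might influence dye binding or bleaching, but using one preparation gives all the dyes the same substrate, with the ranking applying to those conditions. Harsher digestion could cost you the marker, while expansion would dilute the signal.

The result would therefore leave the completeness of both digestions unknown, while showing that the preparation is adequate for your purpose. I am very confident that the gel recipe explains the unchanged size, and fairly confident that you will get a usable ranking. Keep the preparation as it is and proceed to the bleaching measurements. Locate nuclei with minimal mScarlet-I excitation, since that light could prebleach some dyes, and use an unstained gel to check for marker bleed-through into each dye channel.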